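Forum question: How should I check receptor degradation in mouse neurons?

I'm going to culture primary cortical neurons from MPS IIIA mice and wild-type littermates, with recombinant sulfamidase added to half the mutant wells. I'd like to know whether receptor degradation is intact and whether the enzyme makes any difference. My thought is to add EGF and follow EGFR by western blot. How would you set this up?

Best answer: Follow the coxsackievirus and adenovirus receptor (CAR) as well. In human MPS VII (homozygous L176F) iPSC-derived neurons grown in 2D, EGFR disappears normally while ligand-induced CAR loss fails, and replacement enzyme repairs that failure. EGFR alone reveals neither fact. Your species and disease are different, so treat this as a risk to check.

Give wild-type, mutant and treated mutant neurons EGF, canine adenovirus type 2 fiber knob (the CAR ligand) or no ligand. Borrow a neural progenitor protocol to begin with: bind at 200 ng/mL for 15 minutes at 4°C, then change to fresh 37°C medium. Lyse at 0, 0.5, 4 and 24 hours for EGFR and at 0, 0.5 and 2 hours for CAR. Shift those times until wild-type cells show clear loss.

If only CAR lingers in mutants, report selective failure of receptor loss, see whether sulfamidase restores it, and use surface labeling and a lysosomal inhibitor to distinguish uptake from digestion. If both fall normally, report normal loss of those two receptors by name.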